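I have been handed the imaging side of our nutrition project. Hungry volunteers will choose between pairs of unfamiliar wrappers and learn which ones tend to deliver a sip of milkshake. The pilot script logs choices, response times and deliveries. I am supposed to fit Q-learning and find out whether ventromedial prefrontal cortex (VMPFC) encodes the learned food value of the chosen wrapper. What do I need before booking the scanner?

As a wrapper's value climbs, people will also grow surer that they are picking correctly. VMPFC activity correlates with that confidence, so chosen value, Qc, could take credit for it. Nothing in our log measures confidence, and speed and accuracy are inadequate substitutes.

So I must change the script first. Between every choice and its outcome, I'll ask how likely it is that they picked the better wrapper, from 50% to 100%.

Then I'll put Qc and the rating on the same wrapper-onset regressor in one GLM, with separate response, rating and delivery events. I'll z-score both within participant and run so that their coefficients share a scale. Serial orthogonalisation must be off, or whichever comes first gets their shared variance.

In an independent VMPFC mask, I'll test each coefficient against zero and compare them by paired t-test. I can claim food value coding beyond confidence only if Qc survives.

I should also check their correlation, and that my model reproduces the learning curves, since poor value estimates would unfairly favour the ratings.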